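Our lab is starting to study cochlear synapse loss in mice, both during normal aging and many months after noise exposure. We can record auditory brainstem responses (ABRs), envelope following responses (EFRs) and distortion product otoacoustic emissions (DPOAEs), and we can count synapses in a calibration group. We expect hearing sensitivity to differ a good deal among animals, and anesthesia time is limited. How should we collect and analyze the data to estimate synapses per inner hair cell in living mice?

Build the protocol around ABR wave 1 amplitude at 60 dB SPL. People often choose 80 to minimize outer hair cell effects, but it predicts broad loss less well, even with mixed thresholds. At 60, expect errors of around two synapses, roughly half a synapse smaller and comparable to the best EFR. An EFR can therefore seem better merely because the ABR tone was too loud.

1. Record at 60 dB SPL at 16 and 32 kHz. Check your worst ears early, and collect more sweeps before resorting to a higher level.
2. When time permits, add 70 and 80 dB SPL as separate candidate predictors. Reducing them to a growth slope does not help.
3. Count synapses at the matching cochlear places and fit synapses = b0 + b1 × amplitude + b2 × DPOAE. Use either emission threshold or emission level at L2 = 40 dB SPL. That term is dispensable for wave 1, but retain it in any EFR model.
4. Treat the EFR as an extra that adds little to the 60 dB ABR. If you want it, present 1000 Hz rectangular modulation at 70 dB SPL, with full depth and a 25% duty cycle. Add the amplitudes at 1, 2, 3, 4 and 5 kHz and take 20 log10 of the sum, without normalizing to the noise floor.
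5. Estimate root-mean-square error with repeated ten-fold cross-validation, assigning whole animals to folds and choosing the level from training data only. Accept a model only if it outperforms intercept-only and DPOAE-only versions. Look for residual trends with threshold, frequency and exposure history.

Do not apply the equation to focal lesions shortly after noise, where it will overestimate surviving synapses. The evidence covers one strain and two frequencies, so use step 5 to confirm the level in your colony. Softer tones, matched sensation levels and humans remain unevaluated here. Finally, since hair cell dysfunction accompanies synapse loss, lower error does not establish that a measure is more specific to synapses.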